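A quick look at a Golgi export movie can suggest that the sorting factor AP-1 does nothing, since cargo leaves just as fast without it. In fact, microtubule-dependent tubules carry the cargo away, and disrupting microtubules uncovers the delay. Any measurement of departure can conceal a change of exit.

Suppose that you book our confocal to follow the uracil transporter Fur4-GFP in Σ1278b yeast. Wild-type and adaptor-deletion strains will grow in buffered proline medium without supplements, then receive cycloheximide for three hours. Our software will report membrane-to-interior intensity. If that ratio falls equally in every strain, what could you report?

Here the cell surface stands in for the Golgi, and the adaptors for AP-1. Equal falls would show that Fur4 can leave without them in this medium. Calling them uninvolved could discard the very proteins you are seeking.

Our concern comes from another transporter, Can1. Cycloheximide removes it independently of Art1 and Bul1/2 on proline, whereas on ammonium without its substrates it requires Bul1/2. The proline route is unidentified, so we cannot suggest an inhibitor, and whether Fur4 uses it needs testing.

Before a full booking, pilot your strains on both proline and 10 mM ammonium sulfate. Keep uracil out, along with arginine, lysine and histidine for a Can1 control. Check that Fur4 starts at the surface, then add 50 µg/mL cycloheximide. A hidden requirement should appear as a mutant retaining surface signal in only one medium. If you are tied to proline, try stimulating recycling-defective ypt6Δ cells with ammonium instead.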